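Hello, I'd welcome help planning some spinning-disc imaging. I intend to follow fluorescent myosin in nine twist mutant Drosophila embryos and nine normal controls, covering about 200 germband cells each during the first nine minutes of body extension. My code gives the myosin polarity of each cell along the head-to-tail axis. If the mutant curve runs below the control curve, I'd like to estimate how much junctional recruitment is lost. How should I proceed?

Split that curve into strength and orientation first. Your code halves the value of a cell that is 30° off axis, and early in germband extension, alignment accounts for much of the separation between twist and control curves. Experience varies across labs, so confirm this in your embryos. Fit intensity around each perimeter to c + A·cos(2(θ − δ)), measuring θ from the body axis. Compare amplitude A, its rate of change and absolute misalignment δ between genotypes. If only δ differs, report altered alignment. If A or its rate differs, estimate recruitment from myosin density on back-to-belly junctions.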